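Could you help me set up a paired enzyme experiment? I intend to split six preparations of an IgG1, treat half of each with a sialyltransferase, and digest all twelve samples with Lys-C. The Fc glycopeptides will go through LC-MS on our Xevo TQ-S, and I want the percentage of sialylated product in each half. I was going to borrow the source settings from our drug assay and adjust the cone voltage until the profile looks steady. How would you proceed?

The borrowed source settings are what catch my eye, because they bring another assay's heat and gas flow with them. On the TQ-S, this glycopeptide can shed sialic acid in the source, making your product look like unconverted substrate. That loss falls with lower desolvation temperature, gas flow and, less strongly, capillary voltage. It barely responds to ordinary cone and offset tuning, so a steady profile proves little.

Start with a treated digest, and resolve product from substrate chromatographically. Under the product peak, integrate the product (P) and the form with one fewer sialic acid (D). Calculate F = D/(D + P), and look there for other smaller forms.

Now optimize heat, gas and capillary voltage together for low F and strong P. For the 4+ ion at 0.15 mL/min in 0.02% TFA, use 350–450 °C, 400 L/h and 3 kV, monitoring m/z 138. With different chromatography, first compare triplicate injections at the borrowed settings, with only cone and offset lowered, and with only those three lowered.

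Once losses are negligible, lock the settings and run all six pairs.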